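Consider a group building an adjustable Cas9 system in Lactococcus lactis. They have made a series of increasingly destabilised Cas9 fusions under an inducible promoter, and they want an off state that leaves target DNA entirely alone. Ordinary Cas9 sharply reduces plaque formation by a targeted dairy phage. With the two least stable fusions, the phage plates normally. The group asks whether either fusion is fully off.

Challenge the cells with plasmids, after inducing Cas9 and its guide and then making them competent. Why change assays? Plaques develop over many infection cycles, which can apparently swamp a weak defence, however impressive ordinary Cas9 looks. A colony hinges on one cell's encounter with incoming DNA.

Use three compatible constructs: empty vector, protospacer with a working PAM, and the same target with a verified escape mutation. Electroporate about 10 ng of each separately and select for it. Run at least three independent batches, including ordinary Cas9 and no-spacer cells.

From colonies per microgram, calculate log10(empty / target) within each batch, then subtract the no-spacer value. Ordinary Cas9 should score clearly above zero, and the escape construct should match the empty vector everywhere.

Any reproducible, target-specific deficit means the fusion is still on. Call activity undetectable only if the confidence interval covers zero and excludes about 0.5, a provisional margin. Otherwise, repeat. Support for this sensitivity advantage is thin and comes from a different CRISPR type, so verify it with a known weakened Cas9.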